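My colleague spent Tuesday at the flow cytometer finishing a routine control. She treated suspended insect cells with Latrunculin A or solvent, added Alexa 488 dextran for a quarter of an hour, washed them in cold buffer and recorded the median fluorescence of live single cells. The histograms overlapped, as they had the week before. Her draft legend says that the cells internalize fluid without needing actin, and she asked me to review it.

The legend goes beyond the data, because the cytometer counts only dextran that stayed inside. Some insect cells discharge around 40% of their load in five minutes. Latrunculin A can hinder both discharge and entry, so cells admitting less than half as much may end up equally bright. She should repeat the comparison with a one-minute pulse, stopping each tube in ice-cold buffer. She should also preload untreated cells, wash them, and follow signal loss with and without drug, especially over the first five minutes. Only then can she interpret the overlap.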